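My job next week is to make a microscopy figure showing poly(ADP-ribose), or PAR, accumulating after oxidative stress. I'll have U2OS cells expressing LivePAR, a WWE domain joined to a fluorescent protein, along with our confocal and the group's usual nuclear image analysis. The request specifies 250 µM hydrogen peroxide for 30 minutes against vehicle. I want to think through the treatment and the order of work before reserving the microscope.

LivePAR is read by fluorescence, and that settles the dose. Seeing a WWE domain alongside 250 µM peroxide does remind me of the split-luciferase PAR sensor, which uses the same kind of binding domain. In U2OS cells treated for half an hour, that reporter brightens over roughly 12.5–50 µM and is suppressed at higher concentrations, so hundreds of micromolar can undersell its response. But that limit belongs to the luminescent assay. LivePAR reports PAR at 250 µM, and conventional dosing is appropriate for it.

My order of work is therefore the ordinary one.

1. I'll seed the cells in glass-bottomed dishes the day before, sparsely enough that individual nuclei will be easy to outline. Vehicle and treated dishes will come from the same suspension.
2. On the day, I'll dilute peroxide freshly into warm medium to 250 µM and prepare the matching vehicle medium.
3. I'll treat for 30 minutes, staggering the start times so that every dish reaches the microscope after the same exposure.
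4. I'll image both conditions with identical laser power, gain and magnification, keeping bright nuclei below saturation. I'll choose fields by position so that I don't favor striking cells.
5. I'll run all the images through the group's nuclear analysis with one set of thresholds, summarize each dish, and compare treated with vehicle dishes across independent cultures.
6. For the figure, I'll pick fields typical of each condition and display them on the same intensity scale, with the quantification beside them. The legend will give the probe, dose and exposure time.

I can interpret greater probe accumulation in treated nuclei as a PAR response in the normal way. I'll reserve the confocal and go ahead at 250 µM, as requested.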